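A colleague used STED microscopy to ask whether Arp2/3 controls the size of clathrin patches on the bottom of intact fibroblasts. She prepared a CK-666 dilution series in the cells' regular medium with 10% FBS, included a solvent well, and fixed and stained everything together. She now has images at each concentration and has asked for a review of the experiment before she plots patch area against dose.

Most people would fit the curve and read a shallow response as weak Arp2/3 dependence. However, much branched actin survives CK-666 in 2–10% serum, whichever microscope follows. She should repeat with cells held in 0.1% serum for about 18 hours, including a 4-hour, 200 µM treatment in that same low serum. Solvent wells need equal starvation, which itself enlarges patches. Because clathrin staining cannot reveal branches and the serum evidence is qualitative, she should make platinum replicas from parallel coverslips. Electron micrographs should show networks retained in controls and missing from most treated lattices.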